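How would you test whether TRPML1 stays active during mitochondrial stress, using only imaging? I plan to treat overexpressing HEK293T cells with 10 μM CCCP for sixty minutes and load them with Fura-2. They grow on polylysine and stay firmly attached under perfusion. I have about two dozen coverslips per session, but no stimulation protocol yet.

Losing cells during solution changes would normally be my first thought, but yours adhere well.

You're after a slow, continuing flux, which clearance can hide from a resting measurement. A gate that stays partly open may leave two indirect traces, though, a diminished stock and a keener response when pushed. Either alone invites the wrong explanation.

For oxidant-activated TRPML1, you could mistake the first for failing lysosomes with weaker release, or the second for extra stored Ca²⁺.

Look for both together. After this treatment the GPN response falls while the ML-SA1 peak rises, even with overexpression, probably because sensitization more than offsets leakage. Divide your coverslips into four groups, vehicle or CCCP with either probe, and record in Ca²⁺-free solution with 1 mM EGTA. Keep ML-SA1 below saturation. After baseline subtraction, a treated-to-vehicle ratio under one for GPN and over one for ML-SA1 suggests tonic activity. Word it that cautiously until someone can confirm larger basal currents by endolysosomal patch clamp.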